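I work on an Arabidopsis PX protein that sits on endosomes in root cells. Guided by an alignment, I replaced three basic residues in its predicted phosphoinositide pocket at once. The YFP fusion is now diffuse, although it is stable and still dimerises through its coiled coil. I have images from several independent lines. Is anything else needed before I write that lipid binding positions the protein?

Yes, because coiled-coil dimerisation says nothing about contacts made by the PX domain itself. Animal TKS5 illustrates the risk. Its supposed lipid mutant combines R42A, which erases detectable lipid binding but leaves MT1-MMP association and most endosomal targeting, with R93A, which does roughly the reverse.

Make your three substitutions individually. Assay each for lipid binding and co-immunoprecipitation with candidate partners of that domain, including your endosome marker. Then quantify endosomal fluorescence at comparable expression. Credit lipids if targeting falls in a mutant that loses lipid binding while keeping its partners. Without such a mutant, leave the mechanism open.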